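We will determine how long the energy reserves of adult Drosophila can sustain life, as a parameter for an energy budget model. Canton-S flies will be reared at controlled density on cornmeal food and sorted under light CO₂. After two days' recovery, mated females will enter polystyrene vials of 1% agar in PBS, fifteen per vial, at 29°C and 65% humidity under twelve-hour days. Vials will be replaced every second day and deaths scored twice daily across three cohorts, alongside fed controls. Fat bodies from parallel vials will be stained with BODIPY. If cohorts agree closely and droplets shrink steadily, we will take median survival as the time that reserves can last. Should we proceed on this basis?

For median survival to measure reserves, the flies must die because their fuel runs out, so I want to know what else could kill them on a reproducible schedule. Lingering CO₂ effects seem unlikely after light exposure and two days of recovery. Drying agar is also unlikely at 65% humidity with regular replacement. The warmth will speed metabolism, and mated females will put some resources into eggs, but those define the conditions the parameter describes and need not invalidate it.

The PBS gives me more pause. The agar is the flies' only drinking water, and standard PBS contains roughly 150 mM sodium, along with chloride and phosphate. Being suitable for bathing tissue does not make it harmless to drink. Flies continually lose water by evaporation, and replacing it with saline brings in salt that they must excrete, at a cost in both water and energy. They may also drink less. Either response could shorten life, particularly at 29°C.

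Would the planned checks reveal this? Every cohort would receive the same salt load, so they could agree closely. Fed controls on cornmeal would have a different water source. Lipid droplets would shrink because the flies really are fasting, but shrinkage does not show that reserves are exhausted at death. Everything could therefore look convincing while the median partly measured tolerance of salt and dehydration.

How would I know that a replacement gel was any more innocent? Plain water is the obvious choice, but a fly drinking it for days goes on excreting ions with almost nothing to replace them. PBS itself lacks trace metals and has a different pH from fly food, so I cannot even be sure that sodium is its main fault. The model needs flies that lack energy while their other needs are met, which argues for keeping dietary minerals in the gel. It also suggests a test: flies with equal reserves should die at about the same time on any calorie-free medium, unless the medium is contributing.

I would hold off equating the PBS median with reserve duration and divide the three cohorts among PBS agar, water agar and agar made with the mineral base of the holidic defined diet, still at fifteen females per vial. Because that base is buffered with acetate, a minor fuel, I would run it both with and without acetic acid at matched pH. My other addition would be to measure triglyceride and glycogen close to death. The model should get the median from the calorie-free medium that sustains life longest, provided those stores are depleted, with the medium, strain, sex and temperature stated.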